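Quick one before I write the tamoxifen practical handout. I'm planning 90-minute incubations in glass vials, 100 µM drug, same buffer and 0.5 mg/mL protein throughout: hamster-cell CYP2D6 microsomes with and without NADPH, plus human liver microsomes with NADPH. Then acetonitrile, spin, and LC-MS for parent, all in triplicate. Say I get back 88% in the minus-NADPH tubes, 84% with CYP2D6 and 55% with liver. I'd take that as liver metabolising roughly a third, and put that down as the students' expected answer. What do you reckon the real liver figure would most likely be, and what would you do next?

Taking 55 against 88 gives about 38% loss, but calling that metabolism assumes that the control loses drug in the same way as the liver tubes. The only minus-NADPH control here contains hamster-cell microsomes, so it measures recovery from a different preparation.

Glass should reduce the sticking that tamoxifen shows with plastic, and triplicates help with scatter. Neither makes the two matrices equivalent, and nor does matching protein. Tamoxifen is a very lipophilic base, and at 100 µM its solubility in buffer is poor, so membrane lipid will influence how much stays dispersed and how much is recovered. Acetonitrile should release most bound drug, but the extracts may also suppress ionisation differently.

Could the enzymes really remove that much? A gap of 33 percentage points is 33 nmol per mL. Dividing by 0.5 mg and 90 minutes gives about 730 pmol per minute per mg, sustained throughout. Liver does have CYP3A4 and flavin monooxygenase, so it should outperform CYP2D6 alone, but I would expect tamoxifen turnover nearer the low hundreds. Microsomes also lose activity over such a long incubation, and tamoxifen can inactivate CYP3A4. Depletion assays normally use around 1 µM, where modest turnover removes a large fraction. At 100 µM, the enzymes are probably near saturation, and 100 to 300 pmol per minute per mg would remove only about 5 to 14 µM.

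My best guess is therefore that real liver metabolism is around 10%, perhaps 5 to 15%, with the remaining gap reflecting recovery or signal differences. I am fairly confident that a third is too high, though less sure of the replacement figure.

Before writing an expected answer, I would repeat the experiment with liver microsomes with and without NADPH, side by side for the full 90 minutes, and calculate metabolism from that pair alone.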